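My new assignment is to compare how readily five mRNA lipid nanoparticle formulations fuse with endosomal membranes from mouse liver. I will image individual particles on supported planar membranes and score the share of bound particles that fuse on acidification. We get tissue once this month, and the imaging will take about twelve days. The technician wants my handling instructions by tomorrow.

My first instruction will be to refrigerate the endosomes at 4 °C and keep them out of the freezer. After −80 °C storage they may assemble badly, capturing particles without supporting fusion, and I could reject five good formulations. Twelve days fits the two-week refrigerated window, though I should allow for about 25% less fusion by its end. I am borrowing that guidance from Lassa pseudovirion work, and it is unproven for liver or nanoparticles. Each day I will therefore check membrane smoothness and run one known fusogenic formulation as that day's reference.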